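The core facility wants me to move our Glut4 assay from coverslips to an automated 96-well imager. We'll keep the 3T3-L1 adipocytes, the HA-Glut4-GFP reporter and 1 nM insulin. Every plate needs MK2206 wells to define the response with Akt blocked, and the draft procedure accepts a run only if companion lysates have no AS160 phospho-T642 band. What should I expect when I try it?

I should be ready for good plates to fail that rule. These adipocytes can lose their entire translocation response to MK2206 and still show T642 phosphorylation, for reasons nobody has established. Changing the imager doesn't change that biology. If I raised the concentration until the lysates passed, I could build an overdose into every plate. I expect 1 µM to be workable, but experience differs from lab to lab, so my first plate will be a calibration.

The essential thing is to let surface Glut4 set the concentration. I'll lay out vehicle and 0.01, 0.03, 0.1, 0.3, 1 and 3 µM, each with stimulated and unstimulated wells. Reporter-expressing cells will spend 2 hours without serum, 60 minutes with inhibitor, and another 30 minutes with or without insulin. Then I'll fix and stain HA, keeping detergent out of the plate washer so the cells stay unpermeabilized. The software must subtract background in both channels and return HA/GFP for no fewer than 50 cells per condition.

Identically treated dishes will supply phospho-T642 over total AS160, read in the linear range. For each readout, I'll subtract basal and divide by the insulin-induced rise in vehicle, then overlay the curves. A band that persists beyond translocation would make the draft rule demand excess drug. A band that vanishes first would let it pass incompletely blocked wells.

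Because we'll describe these wells as Akt-blocked, I'll also plate cells electroporated with 45 µg of reporter and 30 µg of drug-resistant Akt2-W80A. They should translocate at my chosen concentration and match reporter-only cells when no drug is present. I can rely on the mutant's resistance only up to 1 µM. Without rescue, my first moves are to verify expression and reduce the drug.

If the curves overlap, the blot can stay as a routine dose check. If they don't, I'll drop the blank-lane requirement and specify the lowest concentration that holds surface Glut4 at basal.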